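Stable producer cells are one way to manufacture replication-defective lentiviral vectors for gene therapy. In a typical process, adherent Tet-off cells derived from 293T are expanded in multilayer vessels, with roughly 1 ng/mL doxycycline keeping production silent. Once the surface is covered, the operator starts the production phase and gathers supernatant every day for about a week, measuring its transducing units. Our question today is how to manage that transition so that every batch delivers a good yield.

Most people would wash the cells to get rid of the repressing drug. Yet washed cultures tend to deliver less vector over the week, with more scatter between batches. The likely explanation is mechanical: these cells attach weakly, every operator disturbs them differently, and a peeling layer ends the harvests early.

Leave the wash out. Seed around 20,000 cells/cm², allow 96 hours of growth, and drain carefully. Without delay, run in warm complete medium free of doxycycline, slowly, at 0.16 to 0.24 mL/cm², and distribute it evenly among the layers. Throw away the first day's supernatant and feed again. From the second day, harvest and feed daily until cell loss becomes heavy.

Why is this sufficient? If two percent of the liquid carries over, each exchange dilutes the dissolved drug fiftyfold.

This default rests on a narrow base of evidence. With another line or a much higher dose, set up replicate washed and unwashed vessels, track detached cells, and compare the sum of titer × volume per unit area across all harvests.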